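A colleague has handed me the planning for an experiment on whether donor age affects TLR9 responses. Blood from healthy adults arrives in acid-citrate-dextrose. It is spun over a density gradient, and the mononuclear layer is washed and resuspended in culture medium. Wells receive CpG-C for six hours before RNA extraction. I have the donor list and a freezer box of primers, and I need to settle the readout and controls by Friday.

My natural choice is an interferon readout, but I should recall when that choice goes wrong. In ACD whole blood diluted 1:1 and stimulated for six hours, CpG-C and another oligonucleotide, ORN-8L, can induce mainly IL-1/NF-κB genes with no evident interferon signature. The small molecules R837 and R848 still induce interferon there. So I need to know both what the ligand is and what is in the well when it goes in.

Here the ligand is an oligonucleotide, but the wells contain washed mononuclear cells. These are PBMCs, the very preparation in which CpG-C is known to induce interferon. The whole-blood concern does not apply, and I can use the ordinary design.

First, I will keep CpG-C and make IFIT1, ISG15, MX1, and RSAD2 the primary gene set. A routine titration will let me pick a dose that gives a clear response.

Second, every donor gets an unstimulated well, an R848 well to show that the cells can produce interferon, and a recombinant IFN-α well to show that they respond to it.

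Third, I will normalize to reference genes and calculate fold changes against each donor's own unstimulated cells. As a simple response score, I will take the number of interferon genes induced at least twofold, divide by four, and multiply by one hundred. I will keep the fold changes for the age comparison, since many donors may reach the top score. Inflammatory genes such as IL6 and TNF get their own column.

Fourth, if a donor shows nothing, I will read the controls before calling that person a low responder or blaming the reagent.

Labs have not all seen the same thing in whole blood, so anyone who later wants to skip the gradient should first compare blood and PBMCs from the same donors. For Friday, the protocol stands, with interferon genes as the readout.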